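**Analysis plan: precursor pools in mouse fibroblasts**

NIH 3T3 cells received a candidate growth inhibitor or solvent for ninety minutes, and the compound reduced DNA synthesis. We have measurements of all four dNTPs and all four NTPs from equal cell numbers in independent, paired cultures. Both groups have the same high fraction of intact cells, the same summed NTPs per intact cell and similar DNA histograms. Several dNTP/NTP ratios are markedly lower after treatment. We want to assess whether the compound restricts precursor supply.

**Basis for comparison.** Low readings can mislead when dying cells lose nucleotides or when an expanding NTP pool lowers the ratios. Either can conceal the accumulation expected when replication slows while ribonucleotide reductase keeps working. Here, cell integrity and NTP content match between groups, so our routine normalization is appropriate.

**Calculation.** We will divide each dNTP by the summed NTPs in its extract, then divide the treated value by its paired solvent value. We will summarize these fold changes across cultures as geometric means with confidence intervals, and tabulate absolute amounts alongside them.

**Decision.** Reproducible, marked decreases in several dNTPs will be accepted as real depletion and as support for restricted supply. The similar histograms give no reason to attribute them to cell cycle redistribution. No further correction is planned.

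**Scope.** Pool measurements alone will not identify the compound's molecular target. Nucleotide responses to replication inhibitors are mixed across laboratories, so anyone applying the conclusion to another cell line should check all four dNTPs there.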